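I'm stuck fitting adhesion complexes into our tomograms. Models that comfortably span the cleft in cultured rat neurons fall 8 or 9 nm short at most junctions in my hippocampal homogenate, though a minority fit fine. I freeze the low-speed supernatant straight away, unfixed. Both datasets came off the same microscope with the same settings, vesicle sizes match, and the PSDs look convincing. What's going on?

My best bet is that most of your junctions widened during isolation. Synaptosomes with only an open patch of postsynaptic membrane can have wider clefts despite normal vesicles and PSDs, possibly because some adhesion molecules are lost. The minority that fit may be synaptoneurosomes, which have a sealed postsynaptic compartment and tend to keep near-intact spacing.

This may depend on the protocol, so check your existing tomograms. Follow each postsynaptic membrane through the volume, score it as sealed, open or uncertain, then compare widths within each prep. If sealed junctions match your cultures and open ones are wider, fit your models to the sealed ones and cultures.

Otherwise, I'd consider these explanations, in order:

1. Homogenization has loosened both classes. Cadherin and neurexin-neuroligin binding need calcium, so suspect your buffer if it lacks it or contains a chelator. Shear could also pull junctions apart. Look for broken bridges and splayed edges, and try fewer strokes in HEPES-buffered ACSF with 2 mM calcium.

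2. The junctions differ biologically. Cultured synapses are relatively immature and needn't share the spacing or adhesion proteins of those in brain. Look for parallel membranes with continuous bridges across the wide gaps. If you find them, trace their lengths and choose candidates accordingly, including longer isoforms and assemblies with secreted partners. Shorter complexes may occupy locally narrow regions.

3. The comparison is uneven. Matching vesicles rule out a scale error, but cultures may include more inhibitory synapses, and oblique slices exaggerate width. Compare only junctions with thick PSDs, measuring in 3D along the membrane normal. Fit models to the gap between membrane surfaces, about 4 to 5 nm less than the distance between bilayer centers.

Map local widths in about ten junctions from each group and mark where intact bridges cross. Bridges spanning the widest regions favor longer complexes, whereas stubs facing each other suggest separation. Also check whether your models omit stalks or linkers, which can add several nanometers of reach.

Next prep, split the hippocampi between your current buffer and calcium-containing ACSF, or vary the stroke count if you already use calcium. Measure 20 to 30 junctions per condition blind. If the width persists in sealed junctions too, model it as measured without stretching folded domains. Should your conclusion depend on it being native, confirm it in cryo-FIB lamellae of high-pressure frozen hippocampus.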